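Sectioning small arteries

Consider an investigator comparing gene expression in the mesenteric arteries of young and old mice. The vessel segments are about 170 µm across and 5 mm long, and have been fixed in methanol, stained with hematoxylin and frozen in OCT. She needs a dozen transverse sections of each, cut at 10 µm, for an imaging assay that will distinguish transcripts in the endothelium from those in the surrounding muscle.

The precision needed in mounting depends on the direction of the cut. When a slender specimen is sectioned along its length, a tilt of a degree or two can displace one end by much or all of its diameter. A complete longitudinal series then calls for re-embedding the specimen on OCT previously cut flat on the chuck.

These arteries, however, are to be cut across, and conventional mounting is appropriate. A slightly tilted vessel still yields a complete ring, lengthened in one direction by a factor of 1/cos θ. Even at 5°, the distortion is less than half a percent. Material is also plentiful, since twelve sections consume only 120 µm of a 5 mm segment.

The investigator should mount the block with the vessel pointing toward the blade, let it reach cutting temperature and align the face. She should then trim past the end damaged by dissection, confirm that the ring is intact and collect her sections without overlapping their OCT. Transferring the vessel would add handling for little gain.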